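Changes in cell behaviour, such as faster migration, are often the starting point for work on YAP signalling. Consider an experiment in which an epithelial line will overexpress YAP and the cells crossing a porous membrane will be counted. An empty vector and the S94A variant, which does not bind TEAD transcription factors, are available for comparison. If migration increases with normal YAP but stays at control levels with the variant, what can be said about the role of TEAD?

A substitution designed to break one contact may disturb others. S94A prevents TEAD binding, but it also weakens YAP's association with serum response factor. By default, its failure in an assay means only that the mutated region of YAP is needed. Showing that the variant is nuclear and cannot induce TEAD targets does not narrow this down, since neither observation tests its remaining interactions.

The consequences are clear in MCF-10A human mammary epithelial cells. There, overexpressed YAP induces IL6 and mammospheres, and S94A does not. Depleting TEAD in the presence of overexpressed wild-type YAP nevertheless increases both responses while canonical TEAD targets decline. Whether the same mismatch occurs in other tissues is not established, so in the line under study the requirement should be tested directly.

First, return to wild-type YAP, so that its binding surfaces are intact, and compare cells carrying TEAD shRNA with cells carrying control shRNA. In MCF-10A, targeting TEAD1, TEAD3 and TEAD4 together is effective. This comparison is the central one, because it changes the proposed partner itself.

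Second, establish that TEAD activity has dropped by confirming a fall in CYR61 and ANKRD1. Without this, continued migration could reflect an ineffective shRNA.

Third, introduce both shRNAs into cells without added YAP. Knockdown reduces everything TEAD does, including its work apart from YAP. For example, a TEAD mutant unable to bind YAP still suppresses IL6 in MCF-10A. These two groups reveal shifts in baseline behaviour.

Fourth, assay all four groups and judge YAP's effect against the baseline for the matching shRNA. Do this for each new phenotype, since agreement between mutant and knockdown on one readout, as occurs for CTGF, does not carry over to another.

Where YAP continues to promote migration after knockdown, S94A gives no grounds for calling the effect TEAD-dependent. Reserve that description for a response that depletion removes.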